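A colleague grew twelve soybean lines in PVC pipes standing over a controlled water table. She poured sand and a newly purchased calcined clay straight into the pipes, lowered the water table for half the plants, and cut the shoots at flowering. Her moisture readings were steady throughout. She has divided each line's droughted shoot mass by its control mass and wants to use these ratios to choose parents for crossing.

The mix touched bare PVC. Wick-watered soybean can become stunted and shallow-rooted in unlined pipes, so the control mass beneath every ratio is suspect. The evidence comes from one system and offers no correction factor. Before choosing parents, she should inspect control rooting depth and compare shoots and roots in replicated pipes with and without open-bottomed polyethylene sleeves. If sleeves improve growth, she should repeat the screen with every pipe lined. She should also raise plants to maturity in the new clay, because some products wick well yet cause necrosis or early death.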